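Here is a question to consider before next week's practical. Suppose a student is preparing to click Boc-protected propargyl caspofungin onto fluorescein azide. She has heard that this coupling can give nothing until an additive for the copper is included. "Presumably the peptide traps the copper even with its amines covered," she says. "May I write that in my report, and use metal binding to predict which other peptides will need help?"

She may offer it as a possibility, but she may not state it as fact or predict from it.

Let's start with what happens in the vial. This protected peptide can yield no triazole when the copper has no added ligand. With 2,2′-bipyridine, roughly three quarters of it can be isolated as conjugate. Trapping would explain that, but so would a weak copper(I) catalyst that bipyridine dissolves, stabilizes and speeds up. The cause remains unsettled, and a peptide's known metal binding is no dependable guide to whether it needs a ligand.

Fortunately, she can act without settling it. She should make the alkyne 8 mM in DMF, add two equivalents of azide, and include bipyridine with her copper(I) iodide and sodium ascorbate. A sensible guess is 0.2 equivalents each of ligand and copper and 0.4 of ascorbate.

Different labs see different outcomes, so she also needs a tiny matching vial without ligand, analyzed alongside by LC-MS after four hours. A win for bipyridine would still leave the mechanism open. She should use it from the start and report the conversions she measures.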